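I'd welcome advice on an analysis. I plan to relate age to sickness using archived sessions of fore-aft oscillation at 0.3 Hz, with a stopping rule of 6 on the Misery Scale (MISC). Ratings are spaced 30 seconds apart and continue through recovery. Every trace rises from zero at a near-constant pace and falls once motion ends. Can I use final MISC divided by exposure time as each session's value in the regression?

Dividing a score by minutes treats ranked steps as though they came at regular intervals, which the scale itself never guarantees. In motion sickness, someone may linger at low ratings and then race from mild nausea to retching in half a minute. A single rate would conceal that, particularly if recording ended at the threshold.

For that to affect you, there would have to be a bend in a trace or an unobserved surge after it. Your traces climb evenly, and their recovery portions show symptoms subsiding. These are just the responses that the ratio summarises well.

Go ahead and divide the rating at the end of motion by the minutes of exposure, so that a 6 at 20 minutes becomes 0.3 points per minute. Regress those values on age, accounting as usual for any repeated sessions from one person.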